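In larval zebrafish, removing only the skin and bathing the intact muscle in an acetoxymethyl (AM) ester calcium dye labels most nearby spinal motor neurons. With Rhod-2 AM, roughly 85% of genetically marked motor neurons take up dye, and about 5% of labeled cells lack the marker. Sensory neurons reportedly do not load strongly. You might expect to have to dissect muscle to expose the nerves, but that adds delicate surgery that this labeling does not require.

**How do I load the dye?**

Dissolve 50 µg of dye in 20 µL of 1:4 Pluronic F-127:DMSO to make a 0.25% stock. Anesthetize the larva and remove the midbody skin on both sides. Bathe the exposed muscle for 1 hour in a 1:50 dilution (50 µg/mL), and wash thoroughly with zebrafish Ringer's solution. This is a workable recipe, though it is not known to be better than a shorter bath or a dissected preparation.

**Which dye should I use to record activity?**

Calcium Green-1 AM loaded this way gives swim-related signals in paralyzed larvae imaged at 20 Hz during motor nerve recording, once the anesthetic is removed. Rhod-2 reportedly gives weak calcium signals, but its color can be distinguished from a GFP marker, so it serves as a stand-in for checking labeling. Whether Calcium Green-1 has the same coverage and selectivity is unproven.

**Why are motor neurons favored?**

One unproven possibility is that they take up dye through their axons in the muscle. Dye could instead diffuse into the cord and load their cell bodies directly. The recipe is the same either way.

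**Will it work in my fish?**

Dye loads in the midbody at 4–6 days after fertilization, in at least two lines. For similar larvae, use the recipe as written. For older fish or other body regions, check the labeling first.

**How do I check, and what should I do next?**

Load Rhod-2 AM in a few fish with GFP-marked motor neurons, and count overlap in confocal stacks spanning about three hemisegments. If labeling is poor, first try fresh dye and more complete skinning for low coverage, or gentler skinning and a longer wash for off-target cells, and then a genetically targeted indicator. If roughly 80–90% of GFP cells contain dye and only about 5% of dyed cells lack GFP, keep the muscle intact and switch to Calcium Green-1 AM for recording.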